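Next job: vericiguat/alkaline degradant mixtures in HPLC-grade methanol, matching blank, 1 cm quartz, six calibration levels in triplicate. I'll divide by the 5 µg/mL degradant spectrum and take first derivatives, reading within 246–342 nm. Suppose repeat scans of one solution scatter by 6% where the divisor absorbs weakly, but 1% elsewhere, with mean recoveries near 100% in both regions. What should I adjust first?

Dividing by the degradant spectrum turns the degradant's contribution into a constant, and the first derivative removes it, leaving a signal proportional to vericiguat. The division also magnifies noise wherever the divisor is small. As a rough illustration, 0.001 absorbance units of noise becomes 0.005 in the ratio with a divisor absorbance of 0.2, but 0.05 with a divisor of 0.02. Differentiation then accentuates those point-to-point fluctuations. Scatter confined to the weak-divisor region, with recoveries near 100% throughout, fits this loss of precision without appreciable bias.

Could the methanol source contribute? HPLC-grade methanol absorbs very little at 246–342 nm, and the matching blank subtracts what there is. These are also repeat scans of one solution, so the solvent is identical each time. A supplier difference could at most give a fixed offset and cannot produce this scatter.

A stronger divisor or a wider derivative interval might help if no usable wavelength existed, although too much smoothing would flatten the signal. Here, part of the range already gives 1% repeatability and good recovery, and the existing spectra can simply be read there.

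The first adjustment is therefore the reading wavelength. Exclude the weak-divisor region, choose a derivative peak or trough where the degradant absorbs well and scatter is about 1%, and rebuild the six-level calibration at that wavelength.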